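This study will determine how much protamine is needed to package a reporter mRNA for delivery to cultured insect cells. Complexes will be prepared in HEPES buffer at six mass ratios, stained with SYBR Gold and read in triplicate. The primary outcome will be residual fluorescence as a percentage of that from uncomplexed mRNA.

Each plate will include stain alone, stained free mRNA, and stained RNA-free protamine at every working concentration. Some lysine-bearing copolymers depress ethidium's own fluorescence, so a stain-only blank can potentially inflate apparent packaging. Similar behavior by protamine and SYBR Gold is uncertain and will be checked.

Any protamine-induced shift will be compared with the net free-mRNA signal and the residual signal. If it is negligible against both, stain-only subtraction will be retained. Otherwise, the outcome will be 100 × (complex − concentration-matched protamine blank)/(free mRNA − stain alone).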